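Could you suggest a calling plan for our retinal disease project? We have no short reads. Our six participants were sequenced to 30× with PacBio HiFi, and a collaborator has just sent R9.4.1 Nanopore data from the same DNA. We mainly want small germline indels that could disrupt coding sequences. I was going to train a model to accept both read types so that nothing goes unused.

Pooling all available reads is the customary move, but it assumes that the network will disregard the poorer ones. Your HiFi data already give excellent indel evidence. R9.4.1 reads often misreport the lengths of homopolymers and short repeats, and mixing them in can roughly triple indel error. Training on the mixture is no guarantee against this.

1. Confirm each participant's depth on both instruments, and make HiFi-only calls your working result.
2. Before investing in a combined model, reserve a genome with trusted variants that stays out of all training. Thin its reads to your depths.
3. Call it with HiFi, with Nanopore and with both.
4. Score indels apart from SNPs, across the genome and within homopolymers, tandem repeats and duplications.
5. Divide the combined callset's 1 − F1 by that of the better single platform. Change your working result only if the indel ratio is under one.

I expect HiFi alone to win. However, the evidence is narrow and laboratories disagree, so let your own test decide, and repeat it if the chemistry or caller changes.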